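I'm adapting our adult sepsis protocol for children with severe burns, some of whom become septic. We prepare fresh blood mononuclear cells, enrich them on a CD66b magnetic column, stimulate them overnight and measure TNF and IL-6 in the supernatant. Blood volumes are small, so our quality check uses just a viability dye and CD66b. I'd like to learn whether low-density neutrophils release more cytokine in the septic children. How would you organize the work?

Make room for CD14 in that quality check first. In sepsis, CD66b selection can bring along CD66b-low CD14⁺CD15⁻ monocytic cells, which your present stain would accept as neutrophils. Monocytes generally make much more TNF and IL-6 per cell, so even a minority could drive your comparison. The evidence is narrow and may not carry over to children or burns, so check both of your groups directly.

Reserve a little material from before and after the column. Add CD14, CD15, CD11b, CD33 and HLA-DR to your existing stain, and establish cutoffs with fluorescence-minus-one controls. Without excluding monocytes by scatter, count live singlets that are CD66b-high CD14⁻ and those that are CD66b-low CD14⁺ for each child. If double-positive events appear, imaging can help rule out monocytes stuck to neutrophils.

For the cultures, deplete CD14⁺ cells ahead of the CD66b column, restain to confirm their removal, and plate equal numbers of viable cells. If you have too few cells for that, report secretion by CD66b⁺ enriched cells, give both percentages, and leave the cytokine source open.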